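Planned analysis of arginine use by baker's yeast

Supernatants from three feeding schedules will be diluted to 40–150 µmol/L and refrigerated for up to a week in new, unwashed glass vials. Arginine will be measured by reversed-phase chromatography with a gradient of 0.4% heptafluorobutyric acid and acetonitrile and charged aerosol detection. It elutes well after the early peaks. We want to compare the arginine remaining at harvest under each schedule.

Unwashed glass inflates arginine readings in anion-exchange chromatography with pulsed amperometric detection, where arginine is barely retained and overlaps a vial-derived peak that grows during storage. Our separation places arginine well clear of early peaks, so that bias is negligible and the glass vials will be kept.

We will calibrate with arginine standards, run routine blanks and spiked medium, and confirm that samples exceed the quantification limit of about 10 µmol/L. Concentrations will be multiplied by their dilution factors and compared across schedules, with no adjustment for vial signal.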